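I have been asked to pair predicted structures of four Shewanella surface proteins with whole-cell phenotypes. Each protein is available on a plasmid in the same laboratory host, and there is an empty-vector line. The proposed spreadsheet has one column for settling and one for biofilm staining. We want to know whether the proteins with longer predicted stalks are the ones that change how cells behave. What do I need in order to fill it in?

My main risk is scoring a protein as inactive because both columns are blank. Two adhesins expressed in a Photobacterium damselae strain leave those readouts detectably unchanged, yet each slows the breakup of a centrifuged pellet. I don't know whether Shewanella proteins do this, but a false negative would distort my whole comparison, so I will look.

I'll bring late-exponential cultures, including the control, to OD600 0.5 in medium and spin 5 mL in 15 mL tubes (3,220 g, 5 minutes, 4 °C). The undisturbed pellets will roll under their supernatant at 33 rpm at room temperature. I'll take triplicate supernatant readings at 0, 30, 45, 60, 90 and 120 minutes, then resuspend everything to check that total OD600 agrees between tubes.

With equal totals, a reproducibly slower climb means resistance to dispersal. It won't tell me that stalks bridge neighboring cells. For any protein whose curve rises gradually with the control's, I'll verify surface display before recording no detected effect.

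I am adding a dispersal column and booking the roller for three independent runs.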